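How much can something do after we have disabled it? Take an adrenaline receptor with a mutation said to uncouple it from signalling. Overexpressed in cells, it still gives a substantial calcium response, probably because abundant production and downstream amplification let a few surface receptors do a lot.

Or take irradiated soil. Resistant bacteria can survive in dry material, and after rewetting they may multiply until they swell the counts of a strain you added. In both cases a remnant, once magnified, can spoil a supposed zero.

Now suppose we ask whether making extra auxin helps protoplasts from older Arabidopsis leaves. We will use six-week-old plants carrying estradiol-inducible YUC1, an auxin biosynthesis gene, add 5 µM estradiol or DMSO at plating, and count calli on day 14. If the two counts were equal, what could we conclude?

Again our baseline contains the very thing being tested, merely turned down, and any residue can be magnified. Basal transcription corresponds to the surviving bacteria, and the cells' sensitivity to auxin supplies the amplification. Equal counts might therefore mean that the controls already enjoy the benefit, and we would dismiss a gene that works. In older leaves that is a suspicion, but uninduced YUC1 protoplasts certainly can outperform wild type.

You can autoclave the soil, whereas here you need cells that never had the construct. Plate age-matched wild type at equal density, and compare genotypes untreated and at 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO. This system also has a quirk no analogy predicts: induction just before the first divisions can beat induction at plating. So dose separate wells of both genotypes on days 0 and 4.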